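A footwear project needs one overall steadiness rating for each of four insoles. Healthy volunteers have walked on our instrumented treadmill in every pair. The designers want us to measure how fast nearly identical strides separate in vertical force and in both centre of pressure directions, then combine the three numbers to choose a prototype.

A rating built hastily from one-stride slopes would blend force's plateau with unfinished centre of pressure rises.

1. Plot each log divergence curve to its plateau, because period cannot locate the bend. Expect roughly 0.5–0.75 stride for force, 1.5–2 mediolaterally and longer anteroposteriorly.
2. Fit between the first crossings of 10% and 90% of the climb from starting value to maximum, so that slopes cover matching portions.
3. Inspect fits and shift thresholds before combining, because superior reliability is unproven and a dominant slow rise defeats the rule.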